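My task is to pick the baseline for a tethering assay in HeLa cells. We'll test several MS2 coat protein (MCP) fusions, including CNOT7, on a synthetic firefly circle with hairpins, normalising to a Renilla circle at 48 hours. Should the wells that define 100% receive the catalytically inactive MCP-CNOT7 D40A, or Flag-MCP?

The mutant is attractively well matched, but using it equates losing catalysis with losing function. A disabled enzyme keeps its binding surfaces, and when parked on an RNA it can go on repressing, probably through its partners.

D40A does just that. My baseline would already be lowered, every candidate would look weaker than it is, and CNOT7 might appear to do nothing. I'd believe it, too, since a circle has no tail.

In fact, tethered CNOT7 and DCP1A can each silence over 90% of a synthetic circle's output, while the true decapping enzyme DCP2 is ineffective on plasmid reporters. I have to rank by measured repression, which takes a neutral baseline. Flag-MCP will define 100%, and I'll divide each firefly/Renilla ratio by its ratio. D40A gets separate test wells, purely to ask how much depends on catalysis.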